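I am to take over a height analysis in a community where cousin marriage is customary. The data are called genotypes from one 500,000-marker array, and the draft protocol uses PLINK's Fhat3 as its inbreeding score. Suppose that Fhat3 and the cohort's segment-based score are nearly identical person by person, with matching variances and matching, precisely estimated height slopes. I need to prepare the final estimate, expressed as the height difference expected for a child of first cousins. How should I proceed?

Fhat3 is F_UNI, so I should consider whether its slope is diluted. With human array calls, that happens when homozygosity outside long runs adds variance without much trait signal. The slope then falls to about var(F_ROH)/var(F_UNI) times the slope for F_ROH, the fraction of the genome in homozygous runs above 1.5 Mb. Outbred cohorts show the widest gap. Experience differs among labs, which is why the scores should be compared in the cohort at hand.

Here that comparison is part of what I am given. The variance ratio is about one, and the slopes agree. Switching would change nothing of substance, and a joint model could hardly separate two nearly identical predictors. I can follow the protocol.

1. I'll use autosomal calls without imputation, treating any distinct ancestry groups separately. I'll drop SNPs with minor allele frequency under 5%, and SNPs or people missing more than 3% of calls.
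2. I'll run `--ibc` and take the Fhat3 column.
3. I'll regress height on Fhat3, age, sex and at least ten principal components, allowing for relatives in the sample.
4. I'll add education and religiosity where they are recorded. Cousin marriage can go along with social circumstances that affect height, and agreement between two genetic scores does not remove that confounding.
5. If there are enough siblings, I'll also estimate the slope within families, where much of the social background is shared.
6. I'll multiply the main slope and its confidence limits by 1/16, the expected inbreeding coefficient for a child of first cousins. That gives the predicted difference from a child of unrelated parents.

The methods section needs one sentence saying that the two scores agree in this cohort. I'll keep Fhat3 for the final estimate.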